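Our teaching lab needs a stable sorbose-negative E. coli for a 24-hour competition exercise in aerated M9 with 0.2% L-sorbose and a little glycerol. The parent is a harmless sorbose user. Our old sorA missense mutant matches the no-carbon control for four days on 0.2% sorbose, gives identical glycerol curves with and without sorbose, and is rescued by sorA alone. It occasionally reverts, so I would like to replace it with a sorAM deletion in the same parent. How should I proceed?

Make the sorAM deletion as you propose, keeping it in frame to preserve expression of the neighboring genes.

Transporter deletions mislead when another phosphotransferase system brings the sugar to the remaining enzymes. The mutant then keeps feeding, and the reductase gene sorE becomes the better target. Your old mutant has already excluded that route under your conditions. Rescue by sorA alone shows that its downstream enzymes work, yet it gains nothing from sorbose, either with glycerol or alone for four days. That is long enough to expose slow use. Switching to sorE would bring a risk of sorbose sensitivity for no gain.

Sequence the new junction, and confirm that the strain is sorbose-negative, grows normally on glucose and is rescued by sorAM. Have students mix it equally with the parent, grow the mixture with and without sorbose, and count both types at the start and after 24 hours. They should divide the final mutant-to-parent ratio by the initial one. Provided this index stays near one on glycerol alone, a drop with sorbose measures the benefit of using it.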